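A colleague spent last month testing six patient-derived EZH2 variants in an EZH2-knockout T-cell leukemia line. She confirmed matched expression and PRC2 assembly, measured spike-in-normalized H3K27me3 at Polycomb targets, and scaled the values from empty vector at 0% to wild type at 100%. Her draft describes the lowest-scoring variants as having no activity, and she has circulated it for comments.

That conclusion needs a different zero. Unrescued knockouts can gain EZH1, whereas cells given any assembling EZH2, even an inactive one, lose the excess. Her subtraction may therefore erase real activity in weak variants.

She should repeat the experiment with an equally expressed, assembling, catalytically dead rescue and compute 100 × (variant − dead)/(wild type − dead) per replicate. This compensation is not established for every line, so she should also probe EZH1 and retain empty vector for comparison. If the two baselines agree, her original scores stand.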